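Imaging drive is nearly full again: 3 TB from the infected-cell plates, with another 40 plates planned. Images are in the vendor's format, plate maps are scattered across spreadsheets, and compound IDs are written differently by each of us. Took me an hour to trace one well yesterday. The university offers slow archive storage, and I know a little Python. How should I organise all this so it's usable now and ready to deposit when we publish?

I'd build one master index with a row per well, then move the raw images to the archive, keeping only active plates locally.

1. Agree on one ID per compound. Keep a shared list with supplier, batch and structure, plus a lookup of everyone's old spellings.
2. Give each plate a unique ID and folder. Leave the vendor's files and names intact, since renaming can break their software.
3. Use one CSV plate map template covering plate, well, compound ID, concentration, units, cell line, time point and control type. Require it for the 40 new plates, then backfill the old ones.
4. Merge the maps with a short pandas script that adds image locations and flags unknown IDs or duplicate wells. Tracing a well then takes one filter.
5. Archive each plate as one tar file, including its map and channel settings. Verify checksums, test a restore and confirm there is a second copy before deleting anything. Start with finished plates to free space now.
6. Keep measurements and small JPEG previews locally, so you rarely need the archive.

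For publication, the BioImage Archive accepts vendor formats, and borrowing its REMBI metadata fields now will save work later. Check that one plate opens in Fiji through Bio-Formats, and convert to OME-TIFF only if your analysis needs it.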